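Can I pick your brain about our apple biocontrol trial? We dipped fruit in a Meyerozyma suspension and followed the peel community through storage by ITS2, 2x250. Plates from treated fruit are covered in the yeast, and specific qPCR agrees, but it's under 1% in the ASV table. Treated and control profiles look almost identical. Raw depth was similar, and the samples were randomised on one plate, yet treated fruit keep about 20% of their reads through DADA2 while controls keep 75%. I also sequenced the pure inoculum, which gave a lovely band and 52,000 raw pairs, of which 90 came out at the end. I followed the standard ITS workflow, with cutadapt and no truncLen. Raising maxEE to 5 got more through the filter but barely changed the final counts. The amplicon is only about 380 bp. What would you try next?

I'd try sliding-window quality trimming before filtering. Forward read quality can collapse at around base 200 in Meyerozyma, so its pairs fail filtering or merging while other fungi get through. Relaxing maxEE leaves the bad tails on, which would explain why it only postponed the loss. Check the inoculum's counts at each step and its own quality profiles in both directions, since pooled plots can hide this.

These are the causes I'd consider, in order:

1. Bad tails are blocking merging. After cutadapt, run Trimmomatic in paired-end mode with SLIDINGWINDOW:5:20, which cuts each read where its own quality drops. Filter the surviving pairs with truncLen=0, maxN=0, maxEE=c(2,2), truncQ=2 and minLen=50, then relearn errors, denoise and merge. Test the inoculum first, then treat every sample alike. The two read lengths must total at least the primer-free amplicon length plus 12 bases. If merging still fails, check filtered lengths and run mergePairs with returnRejects=TRUE. If reads are short, trim more gently. If overlaps contain mismatches, try maxMismatch=1 or 2.

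2. Cutadapt is trimming or discarding the yeast reads incorrectly. Its log would show heavy losses or unexpectedly long trims. Check primer orientations and read-through settings, and search the raw reads for internal matches.

3. The yeast is being removed as a chimera. This is unlikely in a pure culture, but if counts only collapse there, use consensus removal and raise minFoldParentOverAbundance to about 8.

If merging stays unreliable, process every sample using only the better read, window-trimmed, with maxEE=2. Around 200 to 230 bases usually gives good genus assignments, and you can match the dominant inoculum ASV directly to the fruit samples. If both reads fail early, send the profiles to your sequencing facility and rely on qPCR for the yeast.

You'll know it's fixed when most raw inoculum reads survive and treated fruit retain about as much as controls. Then compare communities with and without Meyerozyma, because its dominance will depress every other proportion. The current similarity isn't evidence that the treatment did nothing.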